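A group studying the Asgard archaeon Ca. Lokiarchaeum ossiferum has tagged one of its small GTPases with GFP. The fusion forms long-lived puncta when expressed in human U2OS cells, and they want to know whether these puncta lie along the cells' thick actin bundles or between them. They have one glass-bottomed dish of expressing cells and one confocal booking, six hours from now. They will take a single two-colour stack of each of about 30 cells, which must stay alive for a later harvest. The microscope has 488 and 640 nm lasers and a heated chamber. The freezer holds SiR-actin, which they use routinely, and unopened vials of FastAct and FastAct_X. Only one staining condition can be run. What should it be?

The structures to be seen are thick actin bundles, the puncta are long-lived, and each cell gets just one stack. The stain therefore needs to show stable filaments clearly at 640 nm and leave the cells alive. Although the GTPase is archaeal, the actin is ordinary human actin, so probe recognition is no concern.

SiR-actin labels rapidly renewed filaments relatively poorly, which is the attraction of the FastAct probes. But stress fibres are just what it labels well, and nobody here is following rapid turnover. An unopened vial would bring unfamiliar loading behaviour to the only dish, for a benefit the question does not need.

What gives me more pause is that SiR-actin derives from jasplakinolide and can stabilise filaments. At a few tens of nanomolar, disturbance should be minimal, but labelling might still be dim when the booking starts. At micromolar levels for many hours, useful contrast would level off while the risk of altered bundles kept rising. A few hundred nanomolar for a couple of hours should lie comfortably between these. Having six hours available is no reason to stain for all six, and I doubt a short exposure would move established bundles relative to persistent puncta.

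Efflux could weaken the signal, but U2OS stress fibres are prominent, and keeping the probe in the medium should compensate. Verapamil would add another drug to cells needed for harvest, so I would leave it out. Unbound probe is only weakly fluorescent, so background should be low, and GFP is spectrally well separated from SiR. Thirty single stacks in a heated chamber should cause little light damage. A punctum above a bundle could seem to lie on it in projection, but the stack retains the depth information.

I would stain with 500 nM SiR-actin in normal growth medium at 37 °C, starting two hours before the booking, and image without washing. I would score the puncta in individual optical sections, and return the cells to probe-free medium afterwards to limit exposure before harvest. I am confident that this will show the bundles well enough to place the puncta along or between them.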